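Fluorescence monitoring of silk and tissue-matrix gels is meant to track crosslinks as they form. However, the peroxidase and peroxide that drive crosslinking also reduce the matrix's native glow, possibly through oxidative damage. The reaction can even appear to run backward, and peroxide-free wells miss the loss.

A blank therefore has to undergo the same disturbance as the sample.

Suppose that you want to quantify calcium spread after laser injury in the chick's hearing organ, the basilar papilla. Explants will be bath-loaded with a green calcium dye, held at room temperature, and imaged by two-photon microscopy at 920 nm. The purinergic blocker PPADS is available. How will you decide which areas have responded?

Here too, the stimulus disturbs material that gives light of its own, and any resulting change will enter the measurement.

- Crosslink fluorescence matches dye fluorescence.
- The matrix matches the epithelium.
- Adding both reagents matches making the lesion.

The error may run the opposite way, enlarging the apparent wave. Damaged mouse cochlea can brighten without indicator, probably through cell shrinkage. Because this lasts about a minute and weakens in PPADS, kinetics and pharmacology cannot establish calcium. Whether chick tissue does likewise needs checking.

Mock-load several explants without dye, then injure and image them identically, including the PPADS treatment. Use their absolute fluorescence changes to set your criterion, and count an area only when its brightening follows loaded cells and clearly exceeds that range.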